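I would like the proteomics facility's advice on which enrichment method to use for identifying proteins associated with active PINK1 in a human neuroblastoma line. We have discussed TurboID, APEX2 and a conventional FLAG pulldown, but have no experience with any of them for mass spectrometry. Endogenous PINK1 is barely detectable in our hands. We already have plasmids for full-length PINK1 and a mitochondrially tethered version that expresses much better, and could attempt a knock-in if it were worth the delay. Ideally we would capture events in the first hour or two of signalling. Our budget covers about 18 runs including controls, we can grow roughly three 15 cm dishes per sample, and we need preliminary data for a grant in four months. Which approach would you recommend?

I would use TurboID, which captures transient partners that FLAG pulldowns lose and is easier to establish than APEX2.

1. Fuse it to the C terminus of full-length PINK1 in a stable, weakly inducible line. Skip the knock-in, given your deadline and low endogenous signal.
2. Confirm depolarisation-dependent accumulation, phospho-ubiquitin and biotinylation by blotting.
3. Run four replicates each of PINK1 and outer-membrane-targeted TurboID, with and without antimycin/oligomycin, leaving two pilot runs. Three dishes each should suffice.
4. Depolarise for two hours, adding 50 to 500 µM biotin for the last 30 minutes. Keep glucose present because labelling needs ATP, and wash thoroughly before lysis.

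Tethered PINK1 can be abundant yet inactive even after depolarisation, probably because an outer membrane anchor bypasses the TOM complex, where PINK1 is activated. This may vary between systems, so compare its phospho-ubiquitin signal with full-length PINK1 before spending runs on it. APEX2 is better only if you need minute-scale resolution.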